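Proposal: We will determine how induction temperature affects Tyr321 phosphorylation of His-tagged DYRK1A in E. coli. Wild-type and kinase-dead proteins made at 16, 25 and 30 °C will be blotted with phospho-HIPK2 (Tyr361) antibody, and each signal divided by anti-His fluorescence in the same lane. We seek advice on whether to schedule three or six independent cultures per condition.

Review: Unequal yield across temperatures is the obvious objection, but normalising within each lane deals with it. My concern is that a claim about one position rests on a control that abolishes modification at all of them. Any binding to other modified positions then counts as specific signal. Because that error recurs in every sample, replication only makes the mistaken number more precise.

In this design, whatever vanishes from the kinase-dead lane will be credited to Tyr321. Its phosphorylation may be overstated, and a temperature effect elsewhere in the protein could be reported as a change in the activation loop.

The risk is real, since this antibody recognises bacterially expressed DYRK1A-Y321F, probably through other autophosphorylated tyrosines. Their share of the wild-type signal is unknown. Six cultures would support the same claim as three, namely tyrosine autophosphorylation at unidentified sites.

Please schedule a validation round first. Express wild type, kinase-dead and Y321F together, and test other candidate antibodies beside a general phosphotyrosine antibody. Look for one that detects wild type and loses Y321F while that mutant still autophosphorylates elsewhere, then set the replicate number from its variability. If none passes, spend the replication budget on tandem mass spectrometry.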